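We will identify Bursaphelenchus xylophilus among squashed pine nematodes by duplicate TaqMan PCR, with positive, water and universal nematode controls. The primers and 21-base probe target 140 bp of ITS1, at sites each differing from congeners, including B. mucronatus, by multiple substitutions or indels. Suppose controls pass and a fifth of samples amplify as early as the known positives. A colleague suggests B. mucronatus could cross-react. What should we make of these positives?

I start from what produces the fluorescence. Both primers must support amplification, and the probe must bind between them and be cleaved. A nonspecific product or primer dimer alone will not give a TaqMan signal.

Could B. mucronatus meet those requirements? It is a close relative that lives in pines, so the suggestion is reasonable. However, it differs by multiple substitutions or indels at all three sites. Mismatched primers would start amplification inefficiently, and a mismatched 21-base probe would bind poorly even if some product formed. To mimic the known positives, it would have to overcome all those barriers with almost no delay. Even a ten-cycle penalty would require roughly a thousand times more template, which is implausible for comparable nematode squashes.

If B. xylophilus were absent, I would expect a positive universal nematode reaction with a flat species-specific trace, or at most a late, weak signal. Stray target DNA could also give positives, but trace contamination usually appears late, and contamination heavy enough to match the positives in a fifth of samples would be unlikely to spare the water controls. Inhibitors from the squashes would delay or hide a signal, so they cannot explain these early curves.

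I would read these samples as containing B. xylophilus. Cross-reaction with B. mucronatus is not a credible explanation for early, duplicate amplification with this design. Sequencing a few could provide formal confirmation if a regulatory report requires it, but the colleague's suggestion gives me no reason to withhold the identification.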